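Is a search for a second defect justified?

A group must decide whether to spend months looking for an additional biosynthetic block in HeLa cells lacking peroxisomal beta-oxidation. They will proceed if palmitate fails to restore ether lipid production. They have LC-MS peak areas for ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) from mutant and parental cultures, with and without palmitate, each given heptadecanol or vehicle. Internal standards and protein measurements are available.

The decision depends on measuring recovery correctly, so begin with what produces a peak. Its area reflects lipid content, sample size, extraction yield and detector response. A 14:0/14:0 standard of the same class and a protein measurement give a comparable abundance in arbitrary units:

A = (marker area / standard area) × standard amount / mg protein.

Labeled cultures contain background plus new product, so synthesis is S = A(heptadecanol) − A(vehicle).

Let E and C be the mutant's ether PE and PC synthesis. Palmitate multiplies E by a recovery factor r but leaves C unchanged. Their sum changes by

(rE + C) / (E + C) = 1 + (r − 1)E / (E + C).

This falls below r whenever recovery occurs and C is positive. Dividing by supplemented parental cells adds another distortion, because palmitate markedly lowers their labeled ether PC.

Therefore, estimate r from PE(O-39:7) alone, report PC(O-37:4) separately, and compare the recovered PE level with both parental conditions. If PE approaches normal, flat PC does not by itself justify the search. The pattern is established only under narrow conditions, so confirm it in other labeled ether PE species before deciding.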